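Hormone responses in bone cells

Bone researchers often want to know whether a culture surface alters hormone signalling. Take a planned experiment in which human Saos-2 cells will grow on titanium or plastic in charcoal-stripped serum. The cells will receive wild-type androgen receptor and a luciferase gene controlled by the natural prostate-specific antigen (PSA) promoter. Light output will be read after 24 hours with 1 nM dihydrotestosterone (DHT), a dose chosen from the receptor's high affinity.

Tight binding does not guarantee transcription. In COS-7 cells expressing wild-type receptor, the PSA reporter responds strongly to 10 nM DHT but scarcely to 1 nM, where GRE2-TATA-Luc, built from two hormone response elements, responds well. If Saos-2 cells behave similarly, both surfaces would look inactive. Findings vary between laboratories and need not extend to bone cells, so first run both constructs with vehicle and 0.1, 1 and 10 nM DHT. Keep PSA if it responds well at 1 nM. If only GRE2-TATA-Luc does, compare the surfaces with that.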